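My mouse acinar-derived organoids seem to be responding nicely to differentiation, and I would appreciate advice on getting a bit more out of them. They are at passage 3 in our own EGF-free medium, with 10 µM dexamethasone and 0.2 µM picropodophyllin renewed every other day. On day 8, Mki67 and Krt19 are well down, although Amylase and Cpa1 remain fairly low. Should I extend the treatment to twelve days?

Longer exposure is unlikely to help, because these drugs get redifferentiation started and then suppress the late enzyme increase. Your falling Mki67 and Krt19 occur with or without that increase.

Keep your doses, but use them only for the feeds on days 0 and 2. Aspirate all the medium on day 4, refeed without either drug, do the same on day 6, and collect on day 8.

Because your base is homemade, check each drug's late effect in it. Give four sets of wells the same initial pulse. During days 4–8, supply neither drug, dexamethasone alone, picropodophyllin alone or both. Keep a base-only control too, and save RNA from days 0 and 4.

For Amylase and Cpa1, subtract the reference Ct from the target Ct to get ΔCt. Withdrawal improves expression by a factor of 2^(ΔCt of add-back − ΔCt of pulse), so one extra cycle with add-back means a twofold benefit. The size of the gain is not well established, so repeat across isolations, and expect only partial restoration.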